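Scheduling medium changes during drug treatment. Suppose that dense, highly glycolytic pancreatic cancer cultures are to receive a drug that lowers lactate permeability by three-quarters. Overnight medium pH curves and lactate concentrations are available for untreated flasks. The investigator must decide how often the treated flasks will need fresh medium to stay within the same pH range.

Budget for the untreated acid load. Partial transporter inhibition scarcely reduces overnight output in such cultures, possibly because tolerated lactate accumulation restores export. Laboratories report differing outcomes, including sustained decreases in breast cancer lines, so follow pH and lactate in a treated flask.

If output falls, do not credit restricted export until you have measured cell number, intracellular pH, tolerance of pH-matched L-lactate, and permeability by rapid washout early and late in treatment. Cytoplasmic acidification alone slows glycolysis.

Keep the existing feeding schedule unless the treated flask's full time course justifies a longer interval.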